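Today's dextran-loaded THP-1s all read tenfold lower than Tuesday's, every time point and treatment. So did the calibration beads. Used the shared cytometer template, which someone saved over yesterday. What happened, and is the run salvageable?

The overwritten template almost certainly has a lower voltage or gain on your dextran detector. The beads never went through your cell protocol, so their matching drop points to the measurement, and the run is probably salvageable.

Compare the metadata in Tuesday's and today's FCS files, looking at detector voltage or gain, channel assignment, area versus height, compensation and threshold. If only compensation or the displayed parameter changed, you can simply reanalyse. If everything matches, check the instrument's QC log for a laser or delay fault.

For a gain change, comparisons within today's run remain valid provided your dimmest loaded samples sit clearly above the unlabelled cells and the gates still capture the same population. To compare days, convert each run to bead units using its own calibration beads, then subtract the unlabelled or on-ice control. With multi-peak beads, confirm that the peaks shifted by the same factor across your sample range. Fold change over each day's control is a reasonable fallback.

Rescaling cannot recover signal lost in detector noise, so early time points may need repeating. If you have cells left, keep them cold and dark and rerun them promptly with Tuesday's settings.

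Rebuild the template from Tuesday's file, save a private copy, and check that the beads hit their usual position before each run.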